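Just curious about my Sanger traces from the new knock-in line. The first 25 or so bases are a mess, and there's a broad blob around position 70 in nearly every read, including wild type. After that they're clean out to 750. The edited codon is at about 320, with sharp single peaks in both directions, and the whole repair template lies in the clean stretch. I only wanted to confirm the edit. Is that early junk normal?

Yes, that's normal, and your edit is confirmed by the clean peaks in both directions across the repair template.

- The first 20 to 40 bases are usually messy because very short fragments resolve poorly in the capillary.
- The blob near 70 is almost certainly leftover dye terminator from the sequencing cleanup, which is why wild type has it too.

Trim the starts and carry on, with no need to resequence. If you ever need to read that region, use the opposite read or a primer about 100 bases further back.

If you're also calling the line homozygous, bear in mind that a large deletion removing a primer site on the other allele gives single peaks too. A heterozygous SNP in the amplicon or a copy number assay would exclude that.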